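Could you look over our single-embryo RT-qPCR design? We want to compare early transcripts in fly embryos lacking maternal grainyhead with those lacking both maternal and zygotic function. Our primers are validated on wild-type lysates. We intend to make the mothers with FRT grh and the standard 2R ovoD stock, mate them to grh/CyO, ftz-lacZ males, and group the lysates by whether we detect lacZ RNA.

Change the cross first. That ovoD chromosome is lethal over grh alleles, probably because the insertion disrupts grh, so you would get essentially no mothers. Induce clones by heat-shocking hsFLP larvae carrying FRT grh over a matching FRT ubi-GFP chromosome. Mate the resulting females to GFP-free males and hand-pick GFP-negative embryos before lysis, since these come from mutant germlines.

Your grouping is also unsafe, because ftz-lacZ expression may go undetected without maternal grh. Unless about half the selected embryos test positive, validate another marker or treat zygotic genotype as unknown.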